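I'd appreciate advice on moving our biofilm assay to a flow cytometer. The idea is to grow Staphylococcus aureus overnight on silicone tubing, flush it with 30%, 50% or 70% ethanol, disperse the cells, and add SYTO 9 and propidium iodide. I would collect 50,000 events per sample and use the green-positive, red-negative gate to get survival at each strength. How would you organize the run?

Your gate records how much green light a cell gives off, but not where in the cell it comes from. That matters because day-old S. aureus ATCC 6538P biofilms on glass contain many hollow green rings after 30 seconds in 70% ethanol. Those cells are probably damaged, and anything similar could land in your live gate. Reports from different labs are mixed, and your tubing and doses are a further reason to check.

First, make untreated and ethanol-killed controls alongside the three strengths. Split each dispersed sample between the cytometer, agar plates and a microscope able to resolve cell interiors, ideally by structured illumination. This split will do more for accuracy than collecting extra events.

Second, stain the imaging and cytometry portions alike, at roughly 5 µM SYTO 9 and 30 µM propidium iodide (PI). Viewing the image channels one at a time, count solid green cells lacking PI (I), cells red inside regardless of rim (R), and green outlines (H).

Third, set H against colony yield. Outlines that grow more frequent as yield shrinks suggest damage. Plenty of them in the healthy control means you should titrate SYTO 9 and repeat.

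Fourth, where outlines accompany killing, start with I/(I+R+H) for the intact share. A gate admitting all of them would read 1+H/I times that value. Where sharp images show none, no ring adjustment is needed.

You can investigate any outlines by imaging the same cells after DAPI, then PI, then SYTO 9, which alone reveals them. A separate aliquot given FM 1-43 ahead of SYTO 9 helps locate the rim.

With only widefield available, lean on the plates, since nucleic acids outside intact cells can redden them. Once you know staining doesn't undercount survivors, consider quoting green as "at most this many alive" and red as "at least this many damaged."

For this run, rank the ethanol strengths by colony counts and use cytometry as supporting evidence.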